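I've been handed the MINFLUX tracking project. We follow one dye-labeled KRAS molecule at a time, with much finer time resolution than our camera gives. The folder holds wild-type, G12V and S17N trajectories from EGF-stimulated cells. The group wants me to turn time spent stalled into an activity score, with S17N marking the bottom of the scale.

I should anchor the scale with starved wild-type instead, and track SOS1 and BRAF under the same stimulation. However sharp the instrument, a stall can reflect binding to any slow partner. S17N is inactive but grips its exchange factor, and recruited SOS1 can be trapped roughly twice as much as BRAF. That is probably why S17N can stall more than even oncogenic KRAS. Reports are mixed, so I'll check GTP loading and SOS1 colocalization in our cells. Frequent stalling near SOS1 with little GTP loaded would suggest unproductive upstream binding.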